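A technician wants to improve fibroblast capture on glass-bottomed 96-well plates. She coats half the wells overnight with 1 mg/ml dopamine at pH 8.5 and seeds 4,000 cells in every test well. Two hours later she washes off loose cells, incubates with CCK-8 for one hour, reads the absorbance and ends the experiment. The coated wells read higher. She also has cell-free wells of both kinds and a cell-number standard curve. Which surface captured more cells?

Most people would first subtract the blanks and take the higher signal to mean more attached cells.

**Question 1. When would that approach give the wrong impression of a polydopamine surface?**

It misleads when an early advantage is taken as a forecast of growth. On a surface that already supports cells, a substantial layer of polydopamine alone can strengthen attachment while slowing division through contact. The signal then exceeds the control for about 12 hours but drops beneath it over 24–72 hours. Fewer cells accumulate, although each remains about as active. Results differ among laboratories, so anyone planning a longer culture should check with a time course and DNA counts.

**Question 2. Does that concern affect this measurement?**

It does not. The experiment finishes three hours after seeding, whereas fibroblasts take roughly a day to double. A difference in division rate has had no time to change the population appreciably. The technician is asking only about capture, so the ordinary reading is right, and she needs no proliferation assay.

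**Question 3. How should she calculate and report the result?**

First, average the cell-free readings for each surface and subtract the matching value from every seeded well, since the dark coating contributes its own absorbance.

Second, confirm that the corrected readings fall within the linear range of the standard curve, and convert them to cell numbers.

Third, divide each number by the 4,000 cells seeded to obtain the fraction captured.

Fourth, divide the mean coated fraction by the mean uncoated fraction to express the improvement.

Finally, repeat with independently prepared plates and report the mean and its uncertainty. If the corrected signal is consistently higher on polydopamine, she should conclude that the coating captures more fibroblasts within two hours.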